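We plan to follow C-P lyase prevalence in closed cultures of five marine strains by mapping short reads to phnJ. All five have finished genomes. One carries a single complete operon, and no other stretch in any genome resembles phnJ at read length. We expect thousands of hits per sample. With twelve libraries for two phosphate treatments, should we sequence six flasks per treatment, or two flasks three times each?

Counting noise is the usual concern, but thousands of hits make it small.

Replication helps only if the count means what you think, and you're using one marker to represent a whole pathway. That goes wrong when a sample holds unexamined things that also match. In wild seawater, phnJ can run tenfold above its obligate partner and trend the other way despite careful curation, probably for that reason, so ocean surveys need agreement among several subunits.

Your cultures have no such unknowns. Every genome is finished, and the only possible source of a match lies inside a complete operon.

Count phnJ as planned, normalising by length and universal single-copy genes. Sequence six independent flasks per treatment, once each, and treat the flask as the replicate, since resequencing tells you nothing more about variation between cultures.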